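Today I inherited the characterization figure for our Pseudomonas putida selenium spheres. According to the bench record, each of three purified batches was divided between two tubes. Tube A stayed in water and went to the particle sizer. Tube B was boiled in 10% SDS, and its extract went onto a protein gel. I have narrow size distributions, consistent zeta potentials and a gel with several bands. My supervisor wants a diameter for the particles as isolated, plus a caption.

These data come from two separate branches of each batch: the sizer follows particles diffusing in water, and the gel displays proteins released by SDS. I need to know whether anything altered the cap before sizing.

If I were sizing detergent-washed material, I would be cautious. Boiling SDS removes most cap protein and may or may not enlarge the measured diameter. Triton X-100 removes less cap but can produce more aggregates. Labs disagree on these outcomes, so I would have to check my own samples, measuring composition and clustering independently against an untreated portion.

But the split came first, and tube A saw only water. Nothing done to tube B could have changed it, so I can take the readings at face value without a detergent comparison.

I'll average the repeat readings within each batch, then give the mean and standard deviation of the three batch values, along with polydispersity and zeta potential. My caption will say that hydrodynamic diameter was measured in water and that the gel shows SDS-extractable proteins from a separate aliquot.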